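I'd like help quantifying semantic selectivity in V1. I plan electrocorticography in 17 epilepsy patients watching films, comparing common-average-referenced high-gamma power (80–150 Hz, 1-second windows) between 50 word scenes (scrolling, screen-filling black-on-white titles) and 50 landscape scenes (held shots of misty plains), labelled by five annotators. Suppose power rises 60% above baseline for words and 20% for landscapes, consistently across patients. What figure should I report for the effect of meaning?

I'll start with what high-gamma power responds to. It tracks local population activity, and in V1 that is driven strongly by contrast, edges, motion and how much of each receptive field is stimulated. Scrolling black-on-white titles filling the screen supply all of these in abundance. Held shots of misty plains supply very little. Reading also changes eye movements, which sweep more edges across the retina.

What would I see if V1 cared nothing for meaning? I would expect a much larger response to the titles, consistently across patients, since everyone sees the same images. To explain the whole result, these visual differences need only triple the rise above baseline, which is well within what a change from faint, static texture to sharp, moving contrast can do. The annotators confirm the categories but cannot separate category from appearance. Nor would I trust regression to do that, because the two sets barely overlap in contrast or motion.

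I also wonder about the common average spreading signal between electrodes, but that should be minor beside such strong local visual drive.

So I would report no figure for meaning. The 40 percentage point difference is a difference between these scene types, most likely largely or wholly low-level, and it should be labelled accordingly. To estimate a semantic effect, I would compare readable titles with unfamiliar-script or pseudoword versions matched for contrast, size, spatial frequency, scrolling and sound, while controlling fixation and attention. I would expect any remaining V1 effect to be much smaller, possibly near zero.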